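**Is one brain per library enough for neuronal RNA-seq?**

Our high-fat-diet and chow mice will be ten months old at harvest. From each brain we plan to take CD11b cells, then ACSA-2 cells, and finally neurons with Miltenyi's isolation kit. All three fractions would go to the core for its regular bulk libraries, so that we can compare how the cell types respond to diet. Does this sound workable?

**Best answer**

It may well need low-input libraries. At that age, sequential sorting can leave only around 25,000 cells in the last fraction, too few for a regular preparation. They may also include many endothelial cells or oligodendrocytes, whose transcripts can fake a neuronal diet response. Purity reaches 90% in some labs but is much poorer in others, so rehearse on an age-matched spare.

Count the final cells, measure RNA from each fraction, and run RT-qPCR on the neuronal fraction beside the starting suspension. Relative to Map2, look for a steep loss of Cldn5, Pecam1, Olig2, Kcnj8, Aif1 and Gfap. If you see it, leave the sorting alone.

When Olig2 remains, add an anti-O4 bead depletion before the cocktail. When Cldn5 and Pecam1 remain, try 10 µL of CD31 MicroBeads with the 20 µL of anti-biotin beads. Their effect hasn't been pinned down, so split a sample and compare markers and cell losses.

If any fraction comes in under about 100 ng, ask the core to use one low-input method, such as MACE-seq, for all three.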